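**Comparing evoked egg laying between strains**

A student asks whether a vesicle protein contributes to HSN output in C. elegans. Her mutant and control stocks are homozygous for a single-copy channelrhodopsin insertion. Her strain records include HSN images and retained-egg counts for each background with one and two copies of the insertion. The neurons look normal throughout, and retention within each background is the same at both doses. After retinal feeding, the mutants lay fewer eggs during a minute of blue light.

She can compare the homozygous stocks directly. Some transgenes, notably *wzIs30*, disrupt HSN development in some homozygotes, and matched controls may fail to cancel this if the mutant is more susceptible. That situation calls for heterozygotes, bred from transgenic fathers and nontransgenic mothers. Here, morphology and egg retention are unaffected by the second copy in either background, so crossing is unnecessary. She should compare counts, latency and nonresponders in about 20 staged adults per group, with no-retinal controls. A reproducible deficit supports a role for the protein in evoked laying.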